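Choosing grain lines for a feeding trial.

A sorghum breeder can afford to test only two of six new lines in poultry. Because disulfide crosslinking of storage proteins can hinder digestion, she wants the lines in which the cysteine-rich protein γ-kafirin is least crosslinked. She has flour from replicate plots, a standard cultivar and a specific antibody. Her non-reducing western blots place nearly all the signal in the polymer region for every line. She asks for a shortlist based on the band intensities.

A shortlist requires a measurement capable of separating the candidates. When every line is nearly all polymer, small differences in intensity mostly reflect abundance, extraction and transfer. A subunit tethered by one disulfide stays in the polymer just as one tethered by several does. Fully reduced samples are no better for ranking, because all become monomer. Differences are most likely to emerge partway through reduction, when loosely tethered subunits have been released.

Begin by extracting the flours identically without reductant, with N-ethylmaleimide present to prevent new disulfides. Check the pellets too, since heavily crosslinked protein may remain insoluble and bias the ranking.

Next, distribute extracts of the standard and one candidate into SDS buffers at 0, 1, 4, 10 and 30% final β-mercaptoethanol. These are exploratory doses. Retain the high ones, because a concentration that fully reduces most proteins may only partly reduce one rich in cysteine. Hold protein concentration, contact time and heating constant, for example at 98°C for ten minutes.

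Run the two samples together at each dose, separating the non-reduced pair from the others with a reductant-free negative control. Blot the complete gel with its wells and compute oligomer/(monomer + dimer + oligomer), counting all polymer as oligomer. Select a dose at which the standard displays substantial monomer and oligomer. Then measure all six lines at that dose, using independent plots and including the standard on every gel.

The approach has little formal validation, so confirm that polymer declines with dose and that the leading lines stay ahead at a second informative dose. Use the strongest reduction to compare γ-kafirin abundance only if the polymer disappears.

Advance the two lines that consistently retain the smallest oligomer fraction. If the order is unstable, the blots do not justify a shortlist. The ranking describes resistance to reductant, an indirect sign of crosslinking, and the feeding trial must establish whether digestion actually improves.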